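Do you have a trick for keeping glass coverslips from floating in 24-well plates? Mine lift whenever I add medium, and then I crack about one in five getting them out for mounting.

They usually float because air is trapped underneath, so seat each on about 5 µl of medium and press it flat with a sterile tip. Then add medium slowly down the wall.

To get them out intact:

1. Use 12 mm, number 1.5 coverslips, which leave room for tools and are sturdier than number 1.
2. Leave PBS in the well, since a drained coverslip clings to the plastic.
3. Bend the very tip of a 25 gauge needle against a hard surface and use this hook to raise one edge.
4. Grip that edge lightly with fine forceps and lift without twisting.

If they still stick, coat them in a separate dish, as dried coating can glue them down.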